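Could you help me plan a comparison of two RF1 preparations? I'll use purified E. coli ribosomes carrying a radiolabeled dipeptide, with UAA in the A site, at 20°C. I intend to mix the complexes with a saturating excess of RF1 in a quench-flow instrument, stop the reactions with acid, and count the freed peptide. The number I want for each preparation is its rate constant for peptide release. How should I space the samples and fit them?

An ordinary single-round time course will do the job.

1. Expect release to take roughly half a second. Spread about a dozen quench times from 20 ms to 5 s, and include a zero-time blank and a late endpoint.
2. Separate free peptide from peptidyl-tRNA, count both, and calculate the fraction released.
3. Subtract the blank and fit F(t) = A × (1 − exp(−kt)), where A is the reactive fraction and k is the release rate constant.
4. Run replicates of both preparations on the same batch of complexes.

With very short peptides at 20°C, these ribosomes do wait around 30 s between first binding RF1 and rotating, even with plenty of RF3. That causes trouble when someone estimates recycling time by adding release time to a rotation time from ribosomes that have already terminated. Your measurement ends when the peptide is cut from its tRNA, and with RF1 in excess, no complex needs a recycled factor. Compare the two fitted values of k directly and report them as release rate constants.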